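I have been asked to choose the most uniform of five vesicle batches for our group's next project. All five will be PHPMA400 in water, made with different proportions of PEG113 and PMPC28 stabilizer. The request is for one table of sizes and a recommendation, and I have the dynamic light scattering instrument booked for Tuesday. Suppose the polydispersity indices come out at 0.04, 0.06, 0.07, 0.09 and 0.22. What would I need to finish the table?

My first impulse would be to pick 0.04, but that number does not tell me what is in the vial. With these polymers in water, spheres mixed with vesicles can give a polydispersity index (PDI) as low as that of uniform vesicles. PDI does separate relatively narrow from broad batches among pure PEG113/PMPC28 vesicles, but I do not yet know which of mine are pure. Taking its square root would not help, since that estimate of width assumes the single narrow population I am trying to establish.

I will keep Tuesday's booking and record diameter and PDI, starting at 0.1% w/w in deionized water. A batch at 0.22 would go to the back of the queue, leaving four equal contenders.

Next I need transmission electron microscopy (TEM) on those four, with several fields from each. This is where my choice is most open to change. If the 0.04 batch contains spheres as well as vesicles, it is out. Nor will I call a batch narrow if its vesicles plainly vary widely in size.

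For the width itself, I will collect small-angle X-ray scattering (SAXS) curves, beginning at 1.0% w/w, and look for the multiple fringes that go with a narrow distribution. That may take a synchrotron, so I should ask about beamtime today.

I will fit a vesicle model with Gaussian distributions for radius and membrane thickness. I will set the structure factor to 1, hold the PEG and PMPC radii of gyration fixed and drop the smeared points beside the beamstop. Then I will express the standard deviation of the mid-membrane radius as a percentage of its mean, taking roughly 15% as relatively narrow and roughly 30% as broad.

My table therefore needs columns for diameter, PDI, morphology and radius spread. I will recommend the batch with the smallest SAXS spread among those that TEM shows to be vesicles alone.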